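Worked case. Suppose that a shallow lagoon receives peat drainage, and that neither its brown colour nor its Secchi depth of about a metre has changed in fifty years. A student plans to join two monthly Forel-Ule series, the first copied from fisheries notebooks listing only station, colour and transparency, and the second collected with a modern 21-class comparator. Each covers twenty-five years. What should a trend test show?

Begin by noting that the instrument's range is known for only half of the record. Whenever a quantity lies above the highest mark available, observers must write down that mark or nothing. Extending the marks then makes a constant quantity seem to jump.

Take the lagoon's true class to be 15. If the fisheries crews could match it, the test should find no trend. If their comparator ended at 11, the series will step upwards by at least four classes at the join. A clean step midway can by itself produce a Kendall tau near 0.5, and the student would report browning that never occurred.

The second outcome has to be considered because the Forel-Ule scale comes in two parts. Forel's blues and greens run from 1 to 11, Ule's yellows and browns from 12 to 21, and an old survey may have used the Forel part alone without recording the fact.

To decide between the outcomes, tabulate each year's maximum class and its shares of blanks, 11s and readings of 12 or more, using samples with Secchi depths up to roughly 2 m. Where high classes are common in the modern series but nearly absent from equally turbid notebook years, treat those years as probably capped and remove them entirely. Start the trend test where high classes become a regular feature.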